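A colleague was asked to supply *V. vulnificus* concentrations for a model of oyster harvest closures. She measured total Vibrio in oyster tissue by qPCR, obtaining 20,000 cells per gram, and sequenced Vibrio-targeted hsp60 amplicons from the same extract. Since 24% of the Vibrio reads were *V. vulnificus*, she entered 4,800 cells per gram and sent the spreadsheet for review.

Mark 4,800 as a probable overestimate, perhaps twofold, and calibrate before modeling closures. *V. vulnificus*, like *V. cholerae*, tends to be overrepresented in hsp60 reads. Both have a copy on each chromosome, but primer affinity may also contribute, so halving is insufficient. Extract and sequence an even mixture of counted cells of the main species, and calculate e = read share / cell share. Divide the oyster read shares by e, rescale to sum to one, then multiply by 20,000. Verify with uneven mixtures, because evidence for this bias is limited and protocols differ.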